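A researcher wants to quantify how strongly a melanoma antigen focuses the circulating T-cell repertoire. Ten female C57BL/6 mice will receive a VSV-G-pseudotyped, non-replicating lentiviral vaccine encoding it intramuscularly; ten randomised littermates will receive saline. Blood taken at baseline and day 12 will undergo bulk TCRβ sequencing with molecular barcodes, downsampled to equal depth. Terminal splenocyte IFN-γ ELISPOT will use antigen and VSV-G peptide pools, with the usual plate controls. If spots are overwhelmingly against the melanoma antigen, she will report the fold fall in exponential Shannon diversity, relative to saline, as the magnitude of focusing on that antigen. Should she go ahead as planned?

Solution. The quantity wanted is the loss of diversity caused by the melanoma antigen. The quantity measured is the loss caused by the whole injection, because TCRβ sequences carry no label of specificity and saline contains none of the vaccine's other components. The question is whether the ELISPOT makes those equivalent.

Amplification bias and unequal sampling could distort exponential Shannon diversity, but barcodes and downsampling deal adequately with both. Pre-existing expansions and differences between animals are covered by baseline bleeds and randomised littermates. Day 12 is a sensible time to sample a lentivirally primed response, so timing does not undermine the comparison either.

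The difficulty lies in treating VSV-G as representative of everything besides the transgene. Even a non-replicating particle delivers Gag and Pol proteins. If made in the usual human producer cells, it also carries human membrane proteins, often with residual serum proteins, all foreign to a mouse. T cells responding to these would expand in blood yet produce no spots, because their peptides are missing from the plate. Innate stimulation may further shift the circulating balance of naive and memory cells. Overwhelming dominance over VSV-G thus ranks two tested specificities without showing what share of the total expansion either explains. This matters especially if the melanoma antigen is a tolerised self protein, and counting splenic IFN-γ producers cannot supply a numerical correction to a blood diversity index.

She should add a randomised group of ten mice receiving vector that lacks the antigen, produced and purified identically and matched for particle dose, then report the baseline-adjusted fold fall relative to that group as the effect of encoding the antigen. The vector's contribution may prove small, but it is quite clear that the present design cannot establish this, and the saline comparison alone risks overstating the very number she intends to publish.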